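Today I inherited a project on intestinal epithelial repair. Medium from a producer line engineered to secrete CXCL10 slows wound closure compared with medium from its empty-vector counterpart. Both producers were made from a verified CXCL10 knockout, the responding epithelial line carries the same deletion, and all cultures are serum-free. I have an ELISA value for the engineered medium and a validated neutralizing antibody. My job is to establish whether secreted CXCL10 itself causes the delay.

My first decision is whether I can simply block all of it. That would be risky if control cells relied on a modest CXCL10 supply for movement. A large antibody dose could then carry the treated wells from excess straight into shortage, and I would see slow closure at both ends.

So where could a baseline supply come from? The empty-vector producers cannot make CXCL10, the responding cells cannot either, and there is no serum. My controls already migrate without it. Complete neutralization reproduces their level, which means I have no intermediate target to search for.

I'll pick one saturating dose from the ELISA value and the antibody's stated potency. Each medium gets antibody wells and wells with the same amount of isotype IgG, and I'll repeat the plate with independent harvests. My benchmark is percentage closure in empty-vector medium with isotype. If blockade lifts the engineered medium to that level, secreted CXCL10 explains the delay. If closure stays slow, I'll verify that neutralization was complete and then ask what else the engineered producers release.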